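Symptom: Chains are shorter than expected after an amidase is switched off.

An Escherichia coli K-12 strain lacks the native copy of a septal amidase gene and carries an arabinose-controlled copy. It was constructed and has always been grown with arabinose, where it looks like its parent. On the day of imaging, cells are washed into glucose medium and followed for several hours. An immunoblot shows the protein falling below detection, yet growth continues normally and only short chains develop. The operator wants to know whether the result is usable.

Cells propagated without a separation enzyme can lose much of their defect within a few passages, even when sequencing finds no suppressor. Short chains can therefore mislead in a deletion strain with a history of subculture. This strain, however, had its amidase supplied throughout construction and maintenance. It first went without the protein during the assay, so it has had no earlier passages in which to adjust to the loss.

Action: Accept the run and analyze it normally.

1. Compare it with the same strain kept in arabinose, and with the parent shifted into glucose to control for the change of sugar.
2. Score samples taken several doublings after the protein disappears, since chains need divisions to form.
3. Count cells per chain in gently mounted samples, noting any clumps.
4. Calculate growth rates and confirm the result in independent cultures.

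Report a mild separation defect on depletion in this medium. Give the detection limit of the blot, because a trace of enzyme may remain. No serial passage comparison is needed.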